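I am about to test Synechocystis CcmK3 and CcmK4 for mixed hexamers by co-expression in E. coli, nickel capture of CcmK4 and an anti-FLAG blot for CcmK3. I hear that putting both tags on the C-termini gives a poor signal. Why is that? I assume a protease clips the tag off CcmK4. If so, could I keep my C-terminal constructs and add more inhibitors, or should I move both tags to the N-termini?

The effect is real, but its cause is unknown. Tagging both C-termini gives less bait and a weaker partner band. Tagging both N-termini weakens the signal too, so I would not make that switch.

C-terminally tagged CcmK4 does run as multiple bands, possibly because of proteolysis. However, it still gives a clear signal when paired with itself, so those bands do not establish your explanation, and extra inhibitors are not a demonstrated fix. Each subunit may simply have its own unfavorable terminus. Fortunately, you can get a good signal without resolving this.

1. Move the bait's tag, placing His4 on the N-terminus of CcmK4. Keep FLAG on the C-terminus of CcmK3. This is the change that matters most.
2. Give each gene its own T7 promoter and terminator.
3. Make a positive control that co-expresses His-tagged and FLAG-tagged CcmK4. Also prepare strains that express each test protein alone.
4. Grow at 37°C and induce with 0.2 mM IPTG for three to four hours.
5. Mix the separately expressing cells before lysis as your negative control. Lyse, clarify and purify all samples identically.
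6. Run lysate, soluble fraction and eluate on a stained gel and an anti-FLAG blot.
7. Check for intact CcmK4 in the eluate before reading the FLAG band. A lane without bait tells you nothing about mixing.

Expect an intense CcmK3 band, though weaker than the CcmK4/CcmK4 control. The eluate will contain true mixed hexamers, probably mostly one CcmK3 to five CcmK4, together with CcmK4 homo-hexamers. It is not established which tag design best reflects the untagged proteins, so describe your result as co-assembly of these constructs.

Once you see intact bait and a clear CcmK3 band that is absent from the mixed-cell sample, retire the double C-terminal plasmid and use His4-CcmK4 with CcmK3-FLAG for the rest of the project.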